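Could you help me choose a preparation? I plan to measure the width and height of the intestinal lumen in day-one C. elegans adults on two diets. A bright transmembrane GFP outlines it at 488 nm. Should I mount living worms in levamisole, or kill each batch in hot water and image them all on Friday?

Mount them alive. I arrive there by asking whether gentle handling is needed at all, since firmly held labels often withstand lethal processing. Indeed, brief fixation at 95°C generally preserves membrane reporters and nearly eliminates gut autofluorescence at 488 and 561 nm.

That helps only when the feature being measured also survives. Yours is the lumen's shape, and heat rounds its flattened ribbon into a tube. Even a perfectly bright outline would give you the wrong dimensions.

Immobilize the worms in 3 mM levamisole, mount them on agar and collect confocal stacks. Measure width and height at the same position along the gut in both diet groups.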